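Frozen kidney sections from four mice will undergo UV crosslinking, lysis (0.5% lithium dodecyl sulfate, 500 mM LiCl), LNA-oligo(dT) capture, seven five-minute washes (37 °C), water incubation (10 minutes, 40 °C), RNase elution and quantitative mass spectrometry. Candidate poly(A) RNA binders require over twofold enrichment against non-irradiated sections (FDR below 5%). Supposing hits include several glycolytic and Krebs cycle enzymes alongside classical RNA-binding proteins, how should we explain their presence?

These enzymes are plentiful in kidney, so it is worth setting carryover against the likely signal. As a rough example, 10 mg of lysate protein might include 100 µg of one abundant enzyme. If each wash leaves a twentieth of the liquid behind, seven washes dilute it about a billionfold, to 0.1 pg. The same sample might hold 3 µg of mRNA, or about 5 pmol. If one transcript in ten carried the enzyme and 1% of those contacts crosslinked, you would recover about 5 fmol, or 250 pg of a 50 kDa protein.

Adsorption to beads will leave more background than that dilution suggests, but it also occurs without irradiation, and RNase elution favours proteins held through RNA. To pass your threshold, nonspecific recovery would have to more than double reproducibly with UV. Abundance alone cannot do that, although it does make real binders easier to detect.

The enzymes might instead ride on classical RNA-binding proteins. However, dodecyl sulfate and high salt disrupt most such complexes, and UV attachment through a partner needs two inefficient crosslinking events, so this should be a minor route.

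The best explanation is that a fraction of each enzyme was directly contacting RNA in the tissue. That is chemically reasonable, particularly for enzymes with nucleotide-binding sites, and GAPDH is a familiar example. Report them as candidate poly(A) RNA binders alongside the classical ones. The bound fraction may be small, and identifying their targets or any regulatory role would take CLIP and functional experiments.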